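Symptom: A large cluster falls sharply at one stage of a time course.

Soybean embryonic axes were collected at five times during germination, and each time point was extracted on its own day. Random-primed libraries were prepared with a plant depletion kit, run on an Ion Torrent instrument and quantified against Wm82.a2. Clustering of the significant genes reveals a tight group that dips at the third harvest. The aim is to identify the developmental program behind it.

First determine whether the cluster is one RNA pool measured many times. This reference includes dozens of ribosomal DNA segments among its gene models. More complete rRNA depletion at one harvest would lower them all at once. Stricter significance thresholds or fractional assignment of multimapping reads are unlikely to help, because the libraries really do differ.

Run barrnap on the genome and intersect its predictions with the gene coordinates, making sure organellar rRNAs are covered too. For each contrast, state how many rising and falling models overlap rDNA and how many do not. Such models can approach a third of the hits in one direction, and clustering may concentrate them further.

Next, obtain f, the share of each library's reads that match rRNA. After normalization to mRNA, the flagged profile should roughly follow f/(1−f). Remove those models, renormalize, retest and recluster, retaining ribosomal protein genes.

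These checks have not been benchmarked, so compare the clusters before and after. Because harvest and extraction day coincide, these libraries cannot distinguish handling from a biological change in rRNA.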